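Fix part of a model wrongly, and the error moves into whatever you left free. Plant virologists estimate how many genomes start replicating in a cell from how often two fluorescent colours coincide. Assume equal colour shares when they are unequal, and the shortage of two-colour cells reads as fewer founders.

Polymer physicists watch stepped films flatten on nonstick coatings. Set sliding to zero, and the speed that it supplies reads as low viscosity, with an excellent fit to reassure you.

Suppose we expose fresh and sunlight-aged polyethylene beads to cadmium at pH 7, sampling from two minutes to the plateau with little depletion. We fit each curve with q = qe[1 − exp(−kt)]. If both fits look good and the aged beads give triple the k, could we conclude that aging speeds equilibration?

Not yet, because this equation also fixes something: it allows no early burst. Uptake often runs fast while diffusion layers form in the polymer. Like the uncounted sliding, that burst must be credited somewhere, and k swells, sometimes tenfold. The inflation differs between materials, so your ratio could even point the wrong way.

Refit both curves with a free intercept, leaving out (0,0), since keeping that point restores much of the bias. Then fit a model with an explicit decaying transient, and prefer it if it reproducibly removes the early misfit. Only then compare the constants.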